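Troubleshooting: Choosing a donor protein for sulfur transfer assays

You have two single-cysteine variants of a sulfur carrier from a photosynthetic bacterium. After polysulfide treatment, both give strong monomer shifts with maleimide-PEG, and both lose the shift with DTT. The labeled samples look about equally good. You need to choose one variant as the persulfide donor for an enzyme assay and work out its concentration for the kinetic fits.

**Possible problem:** Similar shifts need not mean similar amounts of free persulfide. Polysulfide can crosslink subunits, and the link can break during labeling to leave monomers bearing DTT-removable PEG. Either candidate could be completely dimeric in the tube, making a donor concentration based on labeling yield wrong.

**What to do:**

1. Set up both variants, the wild type and a cysteine-free control at 20 µM, pH 8. Treat separate portions with 1 mM DTT, 5 mM CuCl₂ or 0.5 mM polysulfide for 15 minutes at 30 °C.
2. Divide each three ways: no label, 1–5 mM maleimide-PEG, and maleimide-PEG followed by excess DTT. The unlabeled portion matters most, because it represents what your enzyme will receive.
3. Load them side by side, unboiled, for non-reducing SDS-PAGE.
4. From each unlabeled lane, calculate crosslinked fraction = dimer intensity/(dimer intensity + monomer intensity). Do this for every variant, since removing one cysteine can send its partner to another subunit.
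5. Compare lanes. Existing monomer that gains removable PEG supports a persulfide or longer chain in these variants. Dimer that becomes PEGylated monomer suggests a labile sulfur bridge. Dimer that yields only to DTT fits a disulfide, which is why the copper control gives no warning. Wild-type monomer that resists labeling suggests an internal bridge.
6. Obtain intact masses with and without iodoacetamide. Expect +32 Da per sulfur, +57 Da per alkylation and +89 Da for a trapped persulfide. Search the dimer range too, as MALDI can show monomer peaks from crosslinked samples.

**Decision:** Prefer a variant that is monomeric without label and shows the trapped persulfide. Treat total subunit concentration × (1 − crosslinked fraction) as a rough upper limit on persulfidated monomer, since some monomer may be unmodified.

**Limits:** Evidence for cleavage is narrow and qualitative, and some sulfur bridges resist labeling. Your own paired lanes will show whether it affects this carrier.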